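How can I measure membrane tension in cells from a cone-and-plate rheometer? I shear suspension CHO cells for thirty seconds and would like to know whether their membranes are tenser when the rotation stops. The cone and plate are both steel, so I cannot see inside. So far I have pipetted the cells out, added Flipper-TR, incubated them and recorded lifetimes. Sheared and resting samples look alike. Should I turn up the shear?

The usual practice is to image this probe in living cells, but here that gives them the whole incubation in which to relax. Your samples could look alike even if shear had a large effect.

People avoid fixation because the dye responds reversibly and paraformaldehyde leaves most lipids mobile. Nevertheless, cells labeled alive and fixed while stretched can keep a longer lifetime. Leave the shear as it is and change the order of operations.

Begin by staining with 1 µM Flipper-TR for 40 minutes at 37 °C. Reserve an unsheared portion, then run the rheometer with fixative beside it. **Fix one portion as soon as the cone stops, aiming for a minute or less.** Let another rest for ten minutes before fixing, and adjust that rest once you have a time course. All portions, including the unsheared one, get 4% paraformaldehyde for 15 minutes at room temperature and two washes.

Alongside these, place stained cells in normal PBS (about 274 mOsm) and half-strength PBS (about 137 mOsm). Fix them the same way before the swelling subsides, ideally without changing either buffer's strength.

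Let everything settle onto poly-L-lysine coverslips and focus on each cell's midplane, keeping the time since fixation similar. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) per cell and use the component contributing most photons, normally the longer. Look over the lifetime images as well, since a local response can vanish in an average.

Read the controls first. Swollen cells should exceed isotonic ones, and rested cells should be near baseline. Without osmotic separation, you cannot interpret a flat shear result, so fix faster or find a live setup. This check matters because the approach has had little testing and may not carry over to shear.

Describe any increase over your fixed controls as consistent with higher tension. Lipid composition contributes too, and live calibration curves cannot give you absolute values.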